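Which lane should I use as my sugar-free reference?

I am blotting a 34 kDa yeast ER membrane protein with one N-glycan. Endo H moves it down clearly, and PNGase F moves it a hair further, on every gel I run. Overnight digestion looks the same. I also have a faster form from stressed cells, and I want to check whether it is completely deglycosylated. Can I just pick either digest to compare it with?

Use PNGase F as the reference, but keep both lanes. Endo H leaves one GlcNAc, and despite weighing only 0.2 kDa, it can visibly raise a protein like yours. Your repeatable gap indicates that the gel separates the one-sugar and sugar-free products, although PNGase F's conversion of asparagine to aspartate may contribute.

Load Endo H, PNGase F and the stressed sample consecutively, keeping the bands thin. Matching PNGase F supports complete deglycosylation, while running just above it suggests leftover sugar. On any gel where the digests merge, you cannot make that distinction.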